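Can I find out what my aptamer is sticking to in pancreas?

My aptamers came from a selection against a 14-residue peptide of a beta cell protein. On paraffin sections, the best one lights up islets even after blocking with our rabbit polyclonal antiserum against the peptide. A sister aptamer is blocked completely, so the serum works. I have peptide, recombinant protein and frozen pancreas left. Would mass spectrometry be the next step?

A 14-residue peptide can contain two epitopes, and a working polyclonal serum may occupy just one. Your aptamer could therefore be sticking to the intended protein, which I would check first.

Ask whether it forms a sandwich with your antibodies. Prepare washed, antiserum-loaded protein A beads with and without peptide (3 µM, one hour). Follow with three washes, aptamer (1 µM, one hour), and three more washes. Recover DNA in 0.15 M NaOH, add equimolar HCl, and measure replicates against qPCR standards. Enrichment is copies from peptide beads over copies from peptide-free beads. If yours is enriched and its sister is not, that argues for an uncovered epitope.

Next, let 250 nM aptamer bind a 50-fold molar excess of your recombinant protein and put the whole mixture on sections. Islets should dim, while an unrelated aptamer treated identically should stain normally. Use the frozen pancreas for a pull-down and antibody blot.

Keep the aptamer if all three agree, though knockout tissue is more decisive. If they fail and the controls behave, start hunting for another target.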